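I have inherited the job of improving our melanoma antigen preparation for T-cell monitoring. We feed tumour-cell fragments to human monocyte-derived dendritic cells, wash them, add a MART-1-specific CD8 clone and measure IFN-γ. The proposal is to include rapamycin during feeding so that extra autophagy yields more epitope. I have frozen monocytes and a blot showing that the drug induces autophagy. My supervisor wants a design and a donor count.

My first instinct is to budget for a gain, but I should prepare for a loss. In B-cell lines, rapamycin can depress IFN-γ after thorough washing, even with a peptide that needs no processing. Viability, uptake and surface MHC-I can all look fine meanwhile. That evidence is narrow and may not hold for dendritic cells, so my pilot has to check. With fragments alone, I could not tell altered processing from a generally weakened coculture.

First, I will titrate fragments and minimal MART-1 peptide to similar responses below the plateau, since saturating peptide could conceal suppression. Every donor's cells then get both antigens, with vehicle and at every drug concentration. This pairing matters more than anything else in the design.

Second, for each donor and antigen I will divide IFN-γ with drug by IFN-γ with vehicle to get R. Then D = ln(R for fragments) − ln(R for peptide). If both responses halved, D would be zero and I would suspect general suppression. I will test D itself across donors, stating my assumption that general suppression scales both arms equally.

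Third, the pilot sets the numbers. For 80% power at two-sided α = 0.05, I need about 8(s/d)² + 2 independent donor experiments, where d is the log effect sought and s is its standard deviation across experiments. If s equals d, that means ten. I will use ln(R) to size the net change and D to size a processing claim.

Fourth, I will look for carryover by putting supernatant from washed, treated cells onto the clone while untreated, peptide-loaded cells stimulate it.

Finally, I will try a second perturbation, measuring labelled-fragment uptake and MHC-I under both. Starvation can increase uptake, and chloroquine can reduce peptide responses, so either needs the full controls. I will credit processing only with a difference from peptide that uptake cannot explain.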